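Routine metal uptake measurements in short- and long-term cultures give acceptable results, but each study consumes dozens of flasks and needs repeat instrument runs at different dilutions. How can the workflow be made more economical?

The biggest savings should come from moving to six-well plates and choosing dilutions from your existing results. For ICP-MS, 200,000 to 500,000 treated cells are often enough. Check that your lowest sample would still read several times above the quantification limit, and keep larger vessels only where it wouldn't.

Maintain long exposures in one T25 per dose per independent repeat, and collect surplus cells at routine splits as your time points. Seed short exposures from the untreated flask so that arms harvested together share controls. Cut technical duplicates first, keeping three biological repeats.

Count and digest the same washed suspension to avoid separate counting flasks. Small pellets generally need only 100 to 200 µL of trace-grade nitric acid, diluted to about 2 to 3% for measurement.

To avoid reruns, assign each dose and duration a dilution that lands it within the calibration range, and ask the facility to extend that range, since ICP-MS is linear over several orders of magnitude. Check your old readings before diluting long exposures more, because with soluble chromate, passaged A549s can hold less chromium after weeks than after one day. Run low samples before high ones and keep spare digest. For unfamiliar conditions, submit neat and tenfold dilutions together, or use automatic dilution if available.

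Before switching, compare plates and flasks once at a low and a high dose, matching cell density and medium volume per area because both affect uptake. Agreement within your usual repeat variation is enough.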